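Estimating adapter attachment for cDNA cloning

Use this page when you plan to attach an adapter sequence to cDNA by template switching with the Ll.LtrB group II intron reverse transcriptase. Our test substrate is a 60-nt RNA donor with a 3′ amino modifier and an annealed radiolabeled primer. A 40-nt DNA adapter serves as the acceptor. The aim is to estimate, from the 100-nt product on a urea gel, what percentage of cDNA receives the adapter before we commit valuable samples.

1. Set up two tubes with 40 nM enzyme, 40 nM donor and 44 nM primer in reaction buffer with dNTPs and 450 mM NaCl. Add 40 nM adapter to only one. The adapter-free tube is the essential check, because this enzyme can move onto the end or middle of a second donor regardless of the amino modifier.

2. Incubate the tubes together and run them in neighboring lanes. Compare their signals at 90–110 nt. Donor-derived cDNAs run in this range, so length alone cannot prove attachment. Their presence is known from sequenced clones, but there is no established percentage to allow for.

3. Judge the adapter-free lane before calculating a yield. Nothing in it can carry adapter. This reasoning holds whether the enzyme bypasses the block or finds donors that are broken or incompletely modified.

4. If that lane shows appreciable signal and you need to know what the product contains, excise the band from the reaction with adapter. Amplify, clone and sequence it, since this is the material whose yield you will quote.

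5. Align reads to the primer, the adapter and all of the donor, because a second round of copying may start internally. Account for each segment, separate the two kinds of junction, and count only adapter-containing cDNAs as attached.

6. For a first estimate, multiply the band's percentage of cDNA signal by the fraction of reads with a donor-to-adapter junction. Label it approximate. PCR and cloning could overrepresent or underrepresent those reads, and the calculation's reliability has yet to be shown.

7. Record the result according to the control. With negligible background, enter the ordinary gel percentage. With appreciable background, enter the sequencing result, or write the gel percentage as "attachment no greater than" that value.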